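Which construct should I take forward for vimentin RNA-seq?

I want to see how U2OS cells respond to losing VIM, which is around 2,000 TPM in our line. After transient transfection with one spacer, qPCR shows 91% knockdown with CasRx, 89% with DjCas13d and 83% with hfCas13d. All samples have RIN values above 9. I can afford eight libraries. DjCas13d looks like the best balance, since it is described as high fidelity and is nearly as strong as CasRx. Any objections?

Best answer: Going straight ahead with DjCas13d could have you crediting vimentin with hundreds of expression changes caused by the enzyme. Use hfCas13d, and give up the six points.

Once Cas13d binds its target, it also cuts unrelated RNAs, and the more plentiful the target, the more enzyme is activated. On abundant transcripts DjCas13d can move genes in both directions, whereas hfCas13d typically changes far fewer at comparable knockdown. CasRx has strong collateral activity too.

Your RIN values cannot settle this. DjCas13d does its damage without visibly harming rRNA, and RIN can stay high even when CasRx cuts 28S. Non-targeting controls contain inactive enzyme, and extra replicates just make the artifact more significant.

Here is what I would do.

1. Start from abundance. Treat the top 5% of transcripts as risky, bearing in mind that no safe cutoff is known. At 2,000 TPM, VIM easily qualifies.
2. If hfCas13d depletion proves inadequate, screen more guides. Diluting DjCas13d is no guarantee, since it can distort expression even at modest knockdown.
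3. Co-transfect an untargeted fluorescent reporter and read it at 24 to 48 hours. For each enzyme separately, calculate signal with the VIM guide divided by signal with the non-targeting guide. A value repeatedly below one points to bystander cutting, though a value near one is not proof of specificity. Look for extra bands below 28S as well.
4. Spend all eight libraries on hfCas13d, four targeting and four non-targeting.
5. In the reads, check whether reporter or Cas13d transcripts dropped in the targeted samples. If you ever sequence both enzymes at similar knockdown, distrust hits unique to DjCas13d.
6. Verify your main hits with siRNA or CRISPRi, because extremely abundant targets can provoke some collateral cutting even from hfCas13d.

The ranking rests on few targets and cell lines, and reports from other labs are mixed, so let step 3 test it in your U2OS cells.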